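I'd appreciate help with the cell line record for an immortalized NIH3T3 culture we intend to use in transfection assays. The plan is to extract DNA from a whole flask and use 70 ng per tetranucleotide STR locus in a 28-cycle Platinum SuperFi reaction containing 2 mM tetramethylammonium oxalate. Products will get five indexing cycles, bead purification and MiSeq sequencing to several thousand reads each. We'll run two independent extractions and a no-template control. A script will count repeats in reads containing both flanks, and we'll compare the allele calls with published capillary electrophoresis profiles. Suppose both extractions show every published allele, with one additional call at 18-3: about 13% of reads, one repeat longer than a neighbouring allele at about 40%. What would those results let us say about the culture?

The main question is whether the extra call is PCR stutter, which would recur in both extractions. Its abundance is about a third of its neighbour's, whereas forward stutter at tetranucleotide repeats is usually a few percent at most. If another allele lies one repeat above the call, its backward stutter would also contribute, but typically at roughly a tenth of that parent or less. Together these would probably supply no more than about 5% of reads, well short of 13%. Sampling noise is also too small, since 70 ng represents roughly ten thousand cells.

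Contamination by another mouse line is the other possibility. A contaminant contributing this many reads should introduce foreign alleles at several loci, so a single addition one repeat from an existing allele fits a slippage mutation much better.

The results would authenticate the culture as NIH3T3, with no STR evidence of a second mouse line and a probable genuine variant at 18-3 in a subpopulation. The record should give the allele, its read fraction and the passage number. Because the line is aneuploid, 13% of reads cannot be converted directly into a fraction of cells. This minor drift is no reason to reject the culture for transfection assays.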